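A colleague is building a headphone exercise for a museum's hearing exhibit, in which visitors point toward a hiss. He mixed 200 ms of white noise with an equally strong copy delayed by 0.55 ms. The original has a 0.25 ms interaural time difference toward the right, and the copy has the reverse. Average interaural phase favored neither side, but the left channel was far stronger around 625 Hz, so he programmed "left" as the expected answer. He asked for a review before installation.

The expected answer should be "right." He has sampled a notch in the right channel. With delay D and time difference T in seconds, that channel's gain is 2|cos(πf(D+T))|, which reaches zero at 625 Hz. The left gain is 2|cos(πf(D−T))|, which reaches zero near 1,670 Hz. Plotting both across the full bandwidth shows the stronger side switching repeatedly, and such switching seems to move the image very little.

Timing then favors the original. Inside each auditory filter, momentary time differences tend toward the original when the envelope grows and toward the copy when it shrinks. Average phase blends these together, but listeners plausibly give the growing portions more weight. The original therefore keeps its advantage while both sounds are playing, and trimming off its head start would not remove it.

If he wants a hiss on the left, he should shorten the delay to 0.25 ms. With D equal to T, the left channel is never weaker at any frequency. The supporting evidence is limited, so he should try both versions on volunteers using the exhibit's headphones.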